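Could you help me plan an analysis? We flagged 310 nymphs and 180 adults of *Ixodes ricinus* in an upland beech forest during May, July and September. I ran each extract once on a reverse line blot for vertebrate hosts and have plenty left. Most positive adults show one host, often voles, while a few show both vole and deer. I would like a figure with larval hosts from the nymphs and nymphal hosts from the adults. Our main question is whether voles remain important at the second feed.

The adult panel cannot be labeled "nymphal hosts." Ticks digest blood inside midgut cells, where larval host DNA can survive two molts. It may turn up about as often as nymphal host DNA, and because assays miss many meals, it can turn up alone. Your vole-only adults may have fed on voles as larvae and on something undetected as nymphs. Calling them nymphal meals would exaggerate the very role you are testing.

1. Bring every extract up to three assays, since a single aliquot can miss scarce DNA.
2. Use the questing nymphs to estimate larval hosts.
3. Label all adult detections "larval or nymphal meal, stage unresolved." Neither band intensity nor the expectation that larvae prefer voles can settle the stage.
4. Retain both vole and deer in mixed adults if blanks are clean and cross-hybridization is excluded. Investigate adults with over two hosts, and nymphs with over one, for contamination or interrupted feeding.
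5. For each stage separately, divide each host's detections by all host detections, counting a host once per tick. These are shares of detected meals. Do not adjust for blood DNA content.
6. Compare detection rates and shares across your three months. Host DNA fades at differing rates, which can mimic a seasonal switch.
7. Test the vole claim with nymphal share ≈ (A − fL)/(1 − f). Here A is the vole share in adults, L is its share in nymphs, and f is the larval fraction of adult detections. This assumes comparable cohorts and detectability. Vary f widely, discard values that make any host's share negative, and keep only conclusions that survive throughout.

The evidence for carryover is thin and laboratories differ, so borrow no fixed f. Check persistence with your assay in adults reared on different blood at each stage. To establish that voles feed nymphs, collect nymphs from trapped voles.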